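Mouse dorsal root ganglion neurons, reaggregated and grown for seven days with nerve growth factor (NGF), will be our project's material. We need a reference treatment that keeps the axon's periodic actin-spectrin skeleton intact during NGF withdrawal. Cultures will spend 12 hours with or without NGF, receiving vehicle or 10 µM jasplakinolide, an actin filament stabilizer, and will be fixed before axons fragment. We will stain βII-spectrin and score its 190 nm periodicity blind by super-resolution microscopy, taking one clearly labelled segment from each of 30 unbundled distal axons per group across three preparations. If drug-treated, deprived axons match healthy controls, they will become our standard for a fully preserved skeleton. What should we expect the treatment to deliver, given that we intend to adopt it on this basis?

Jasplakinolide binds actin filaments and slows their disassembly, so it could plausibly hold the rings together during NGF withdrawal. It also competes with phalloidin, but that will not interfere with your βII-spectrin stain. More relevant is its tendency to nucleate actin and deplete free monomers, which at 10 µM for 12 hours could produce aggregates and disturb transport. Would your drug-treated group with NGF expose such damage? It would if the spacing became irregular. If spectrin vanished from some stretches, however, choosing a clearly labelled segment would skip them, and even blind scoring would report a healthy axon.

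That gives grounds for suspicion, but whether gaps really form could only be found out by experiment. At 10 µM, jasplakinolide tends to preserve periodicity in most regions while leaving some stretches without spectrin. Twelve hours of deprivation alone disorders spectrin without reducing its coverage. The mechanism of the gaps is unknown, and the evidence is thin, being limited to one dose and culture system.

Expect a near-control score from an incompletely preserved skeleton, and do not adopt the standard on that score. Co-stain βIII-tubulin, choose distal axons in that channel alone, and measure the fraction of their length carrying spectrin alongside periodicity in all four groups. Check that tubulin is continuous and in focus across each gap. I am fairly confident that coverage will fall with the drug, though unsure by how much.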